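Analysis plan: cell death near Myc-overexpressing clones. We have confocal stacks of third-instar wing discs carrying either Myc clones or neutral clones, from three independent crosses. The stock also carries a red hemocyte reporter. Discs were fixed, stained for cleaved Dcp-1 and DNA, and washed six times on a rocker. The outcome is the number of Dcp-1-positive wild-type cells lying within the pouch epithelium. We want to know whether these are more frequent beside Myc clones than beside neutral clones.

**Suitability of the preparation.** Washing can decide the result when the outcome is hemocytes on a disc's outer surface. Unwashed discs carry a variable load of loose cells, about three or four gentle 10-minute washes can reveal recruitment, and rough washing strips both groups. Labs report mixed results with this, so anyone adding that outcome should check it by plotting counts against wash number in control and recruiting discs.

Our outcome is cells within the epithelium. They are fixed in place among their neighbors, so washing does not sort them by grip. We will analyze the existing stacks in the standard way, without a wash series.

**Steps.**

1. Code the file names so that the scorer does not know the genotype.
2. Exclude discs with torn, folded or incompletely imaged pouches, and record each exclusion.
3. Outline the clones with the Dcp-1 channel hidden. Define the border zone as wild-type tissue within two cell diameters of a clone.
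4. Apply one intensity threshold to both genotypes in each staining batch. Count positive cells through the full epithelial depth, scoring each tight cluster of fragments once.
5. Calculate each disc's death density as positive border cells divided by border area. This allows for differences in clone size.
6. Fit a negative binomial model to the counts, with genotype and cross as predictors and the logarithm of border area as an offset. Use one disc per larva.
7. Repeat the analysis for wild-type tissue outside the border zone to see whether any increase is local.

**Reporting.** We will plot every disc and give the ratio of Myc to neutral death densities with its 95% confidence interval, along with the staining protocol. An interval lying wholly above one will be read as increased death beside Myc clones.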